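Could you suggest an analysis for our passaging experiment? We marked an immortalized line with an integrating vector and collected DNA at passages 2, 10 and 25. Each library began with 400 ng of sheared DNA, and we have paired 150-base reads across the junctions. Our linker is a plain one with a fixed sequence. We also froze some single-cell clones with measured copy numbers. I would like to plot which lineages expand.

All reads from a given integration begin in the same stretch of genome, so they tend to pass or fail a similarity test as a group. Where your line differs from the reference, the customary 95% BLAT cutoff can delete an expanding lineage without warning.

I would use BWA-MEM with no such cutoff. Keep reads with at least 60 aligned bases and a perfect first three genomic bases, insisting on high mapping quality in repeats. Set ambiguous hits aside and merge positions within about seven bases.

Your plain linker leaves you with shear lengths and reads. Lengths serve well up to roughly 10% abundance, but big clones exhaust them and stay underestimated after correction. Judge those clones by site reads divided by total assigned reads, allowing for PCR bias. Add unique molecular identifiers to future linkers.

This advice rests on a single cell line, so sequence your frozen clones first. Each should show as many similarly sized major sites as it has copies. Dilute a single-copy clone into polyclonal DNA, including 50% and 75%, and keep the most accurate settings for all passages.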